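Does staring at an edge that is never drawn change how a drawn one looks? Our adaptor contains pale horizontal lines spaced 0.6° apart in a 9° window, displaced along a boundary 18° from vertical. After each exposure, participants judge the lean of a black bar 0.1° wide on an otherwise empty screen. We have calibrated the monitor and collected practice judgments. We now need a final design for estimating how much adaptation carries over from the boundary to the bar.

A tilt aftereffect depends partly on how closely the test's background resembles the adaptor's, even when observers are told to ignore both.

Let perceived vertical on background B be b₀(B) before adaptation. Afterward it is b₁(B) = b₀(B) + K·m(B), where K is carryover with matching backgrounds and m is the fraction surviving a background change. This is bookkeeping, since no mechanism or similarity scale is established.

An empty screen removes all the inducers, so m may be small despite equal mean luminance. The observed shift can then approach zero although K does not. Dividing by a bar-to-bar shift W gives K·m/W, which still contains m. The remedy must therefore be in the display.

1. Bring m toward one by putting the bar on continuous pale horizontal lines, 0.6° apart, in the 9° window. Preserve line width and both line and field luminance. Remove the displacement, and position the lines halfway between those of the adaptor.
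2. Because this introduces intersections, make another version with a clear 0.5° strip around the bar. Jitter the line ends by up to 0.3° so that they create no edge.
3. Lower m deliberately with uniform gray and with short vertical lines, both at the same mean luminance. Give the two short-line displays equal total line length, and jitter the vertical lines' positions so that gaps cannot signal tilt.
4. Run unadapted trials on all four backgrounds, followed by counterbalanced adaptation blocks, including the bar-to-bar reference.
5. Fit P(clockwise) = 1/(1 + exp(−a(x − b))) to bar orientation x. Calculate b₁ − b₀ on each background, cancelling additive biases from its lines.
6. Test matched against mismatched shifts within participants. Check whether texture lowers the slope a, indicating harder judgments.

Expect K to be much smaller than W. Support comes from few observers viewing black bars, so estimate the benefit yourself and pilot any other contrast or polarity.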